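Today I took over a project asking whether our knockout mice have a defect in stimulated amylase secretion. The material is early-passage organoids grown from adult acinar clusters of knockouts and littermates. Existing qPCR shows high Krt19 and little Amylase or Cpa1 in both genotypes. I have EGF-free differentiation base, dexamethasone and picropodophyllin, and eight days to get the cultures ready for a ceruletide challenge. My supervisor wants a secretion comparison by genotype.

A secretion comparison means little unless the cells first make enzyme, so my biggest decision is when to stop the drugs. Both trigger the return to acinar identity, but after day 4 dexamethasone suppresses Amylase and Cpa1, and picropodophyllin suppresses at least Amylase. Treating right up to the challenge could leave both genotypes immature and hide a real difference.

I will feed 10 µM dexamethasone plus 0.2 µM picropodophyllin on days 0 and 2. On days 4 and 6, I will remove the medium completely and supply base alone. The challenge follows on day 8.

The evidence for this timing is thin, and the knockout might respond differently. Each mouse therefore also gets base-only and continuous-treatment wells, with RNA taken on days 0, 4 and 8. I will judge readiness by the late rise in Amylase and Cpa1. Krt19 and Mki67 drop under either drug schedule, so they cannot tell me that.

Then I will compare released amylase as a fraction of total amylase, with and without ceruletide. I will match passages, because recovery is partial and fades with passaging.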